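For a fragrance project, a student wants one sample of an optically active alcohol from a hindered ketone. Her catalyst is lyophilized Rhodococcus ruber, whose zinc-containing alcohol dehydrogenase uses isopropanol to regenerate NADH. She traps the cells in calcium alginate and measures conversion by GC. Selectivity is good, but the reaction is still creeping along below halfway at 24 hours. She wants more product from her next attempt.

Comparing zinc with calcium as the gelling ion is the step to take first.

**1. How should she make the comparison?**

She should drip equal portions of one cell-alginate slurry into chilled 2% w/v zinc chloride and calcium chloride. Both need a 12-hour cure and three washes with 50 mM Tris at pH 7.5. Keeping bead size, biomass and ketone concentration equal, she then measures conversion at 2, 4, 8 and 24 hours and verifies enantiomeric excess.

**2. Why is it a mistake to reject zinc as toxic?**

Her enzyme recycles its own cofactor, so living cells may be unnecessary. In Candida parapsilosis, which has a comparable zinc enzyme, fresh zinc beads can convert sluggish ketones much further than calcium beads despite that long cure. Whether this reflects enzyme support or gel permeability is unknown, and only her comparison can show whether Rhodococcus benefits too.

**3. If zinc wins, when might she still choose calcium?**

Calcium is the better starting point for many cycles of reuse, since zinc beads of the yeast lose activity faster. For one fragrance sample, conversion with fresh beads should decide.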